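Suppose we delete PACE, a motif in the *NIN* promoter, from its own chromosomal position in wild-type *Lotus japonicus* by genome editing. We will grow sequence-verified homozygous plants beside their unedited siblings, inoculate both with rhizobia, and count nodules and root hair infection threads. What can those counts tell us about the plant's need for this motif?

A hasty report would get the wording wrong, calling PACE essential for something that is merely reduced. The design itself, though, is sound. You would worry about enhancer length if you were rescuing a mutant with a cloned fragment, since trimming the flanks can make a motif look indispensable. Here we edit the chromosome, and the distant enhancer keeps all its surrounding sequence. There are no fragment lengths to compare. Expect fewer infection threads, with some remaining. Compare edited plants directly with their siblings, process by process, and attribute the differences to the deletion.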